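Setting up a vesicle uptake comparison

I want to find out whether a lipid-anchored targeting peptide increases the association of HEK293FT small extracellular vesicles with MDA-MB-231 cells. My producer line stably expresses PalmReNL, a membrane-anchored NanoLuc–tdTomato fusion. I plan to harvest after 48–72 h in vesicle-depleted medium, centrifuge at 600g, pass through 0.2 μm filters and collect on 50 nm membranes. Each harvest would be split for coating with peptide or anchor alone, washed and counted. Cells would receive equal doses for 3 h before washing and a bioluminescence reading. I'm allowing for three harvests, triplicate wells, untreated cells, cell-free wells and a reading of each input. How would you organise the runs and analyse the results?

Run each harvest as an independent paired experiment, ideally on its own day. Put peptide and anchor-only vesicles on the same plate at equal particle doses, in triplicate with randomised positions, alongside untreated cells and cell-free wells for each preparation. Keep washes and substrate timing identical.

Subtract the untreated-cell background and each preparation's cell-free signal above background, then divide by its input luminescence. Average the triplicates and calculate one peptide-to-anchor ratio per harvest. Report all three ratios, their geometric mean and a 95% confidence interval, using a paired t-test on the log values.

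Harvests are the independent replicates, so n is three and small effects may remain unresolved. Pairing removes batch variation, input normalisation corrects for differences in brightness or dose, and cell-free wells account for sticking to plastic. PalmReNL might alter vesicle size or composition somewhat, but both arms come from the same labelled harvest, so that would not create a difference between them. A ratio consistently above one supports increased cell association, which includes bound and internalised vesicles.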